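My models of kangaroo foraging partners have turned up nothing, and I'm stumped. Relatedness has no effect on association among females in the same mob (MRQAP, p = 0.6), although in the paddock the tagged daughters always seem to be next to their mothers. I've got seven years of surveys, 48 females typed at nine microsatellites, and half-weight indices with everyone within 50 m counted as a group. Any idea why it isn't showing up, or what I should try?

My best bet is that the 50 m rule is hiding the effect. A daughter grazing 2 m from her mother scores the same as a female 45 m away, so your index mostly measures who shares a patch of grass.

The quickest check is to see where known mother-daughter pairs fall on both measures. If their half-weight indices are ordinary, suspect the association measure. If their relatedness doesn't average near 0.5, suspect the genetics. If both look right, the effect is probably being diluted by other pairs.

I'd work through the causes in this order:

1. The spatial scale is too coarse. If you recorded positions, rebuild the network using nearest neighbours or a 10 m chain rule, with 5 m as a sensitivity check. Keep one record per female per day.

2. Pooling seven years creates false zeros. Calculate each pair's index only while both were alive and independent, treating pairs that never overlapped as missing. Drop females with fewer than about ten sightings.

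3. Nine microsatellites give noisy relatedness estimates, which flattens the slope. Use field pedigrees and confirm maternities in CERVUS or COLONY. Simulating known relationships in the R package related will show whether you need more markers.

4. The preference may be limited to mothers and daughters, who make up few of your 1,128 possible pairs. Use a binary mother-daughter predictor, permuting within mobs. Run it with and without home range overlap to distinguish seeking each other out from sharing ground.

Also check the ages of those tagged daughters. If they are mostly young at foot, you may be seeing maternal care that fades after weaning, and the adult result could be right.

If the surveys hold only group membership, collect a season of nearest-neighbour scans, recording identity, distance and reproductive state. Choose focal females in random order, because familiar pairs catch the eye, and fix your main distance threshold before testing.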